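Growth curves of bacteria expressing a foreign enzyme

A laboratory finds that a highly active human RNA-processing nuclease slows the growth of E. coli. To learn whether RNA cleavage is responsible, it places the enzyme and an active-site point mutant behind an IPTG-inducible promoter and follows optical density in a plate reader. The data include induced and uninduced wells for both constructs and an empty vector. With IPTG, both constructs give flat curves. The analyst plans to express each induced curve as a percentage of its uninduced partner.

Uninduced wells must be analyzed as a low dose of enzyme. Promoters controlled by the lac repressor leak, and a few nuclease molecules can cleave many RNAs. Full induction, meanwhile, may supply enough of a weakly active mutant to halt growth. The two proteins can therefore look identical with IPTG and very different without it. Dividing by the uninduced curve hides that difference in the denominator.

1. Start from several fresh, independent transformants in selective medium with glucose to reduce basal expression. Record scarce or small wild-type colonies, and avoid long passaging, which favors suppressors.
2. Match starting densities, and inoculate wild type, mutant, and vector into the same medium with and without IPTG. These density measurements and the replicates are the check on inoculum.
3. Subtract the blank and calculate the area under each curve over a fixed interval. Divide by the vector's area in the same condition.
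4. Compare wild type with mutant in the uninduced wells first, and then in the induced wells.
5. Base the conclusion on a condition in which the mutant grows and wild type is inhibited. Such a gap without IPTG supports a role for cleavage even if both induced curves are flat.

When both constructs grow normally uninduced, use the induced comparison. If induction then stops both, the assay is saturated, and intermediate expression from a titratable system is needed. When both fail uninduced, lower the copy number or weaken the promoter.

Finally, verify mutant protein after a short induction, because an absent protein would also permit growth. Curves alone demonstrate neither leak nor residual cleavage, and an abundant mutant might harm cells simply by binding RNA. Assay its activity in vitro or disable a second catalytic residue. Recovery of induced growth at comparable protein abundance points to residual catalysis.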